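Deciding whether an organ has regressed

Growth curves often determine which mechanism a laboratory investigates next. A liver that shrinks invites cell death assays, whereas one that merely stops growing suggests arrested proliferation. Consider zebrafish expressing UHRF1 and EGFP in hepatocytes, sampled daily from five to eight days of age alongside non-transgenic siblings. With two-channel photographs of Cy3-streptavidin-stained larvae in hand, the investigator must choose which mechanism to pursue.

Streptavidin images arise from biotin within hepatocytes, so they reflect cell state as well as organ extent. UHRF1-overexpressing livers lose this signal by day seven while normal livers retain it, mimicking regression even where tissue persists.

Before choosing a mechanism, outline five-day transgenic livers in each channel and confirm that the paired areas agree closely. Then build the transgenic curve entirely from EGFP and the sibling curve from streptavidin. If the labels disagree, measure sections. Confirm any late decline anatomically, since continued agreement is assumed and transgene silencing can also hide tissue.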